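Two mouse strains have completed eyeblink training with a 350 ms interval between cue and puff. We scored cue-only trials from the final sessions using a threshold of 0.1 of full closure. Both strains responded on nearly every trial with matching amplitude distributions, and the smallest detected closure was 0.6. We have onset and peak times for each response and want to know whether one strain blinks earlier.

Small random movements passing a low threshold bias mean latency by their share of detections times their average offset from learned blinks. This imitates mistiming when one group learns poorly and so has a larger share. Here every detection reaches 0.6 and the strains respond equally strongly, making that share effectively zero.

Compare the latencies directly, fitting `latency ~ strain + factor(session) + (1|mouse) + (1|mouse:session)` once for onset and once for peak. Report the strain effects with confidence intervals and read them as differences in timing.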